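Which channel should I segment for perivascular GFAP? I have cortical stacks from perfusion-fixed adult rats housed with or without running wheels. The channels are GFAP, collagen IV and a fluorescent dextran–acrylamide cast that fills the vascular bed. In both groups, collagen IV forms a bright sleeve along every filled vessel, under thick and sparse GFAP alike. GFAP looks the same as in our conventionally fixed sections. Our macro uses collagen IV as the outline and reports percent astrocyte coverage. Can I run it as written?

**Best answer:** Yes, run it on collagen IV.

That choice causes trouble when heavily GFAP-wrapped segments stain faintly or not at all for collagen IV, as they often do in perfusion-fixed adult rat brain. The outline then skips the best-covered stretches, and coverage comes out too low. You describe a bright sleeve along every filled vessel, including those under thick GFAP. Your cast shows where the vessels are without relying on the collagen antibody, so you already know that those stretches are included.

Segment the collagen channel as usual and look over a few overlays to see that the macro follows the walls. Set the contact distance from the offset between the collagen surface and clearly apposed GFAP processes, and use the same value for runners and sedentary rats. For each animal, divide the surface area within that distance of GFAP by the total vessel surface area and multiply by 100. Compare the groups using one value per rat, and mention the agreement between collagen and cast in your methods.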